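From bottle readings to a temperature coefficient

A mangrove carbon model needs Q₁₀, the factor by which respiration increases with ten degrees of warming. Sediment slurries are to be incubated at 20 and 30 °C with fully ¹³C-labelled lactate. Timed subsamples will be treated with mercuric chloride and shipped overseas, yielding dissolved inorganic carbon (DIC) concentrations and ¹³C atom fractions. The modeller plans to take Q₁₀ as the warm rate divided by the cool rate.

Begin with what a vial contains. Its excess ¹³C is E = [DIC] × (x − x₀), where x and x₀ are the measured and natural atom fractions.

Let labelled lactate, which has three carbons, fall from S₀ to Sₜ before sampling. If a fraction f of the consumed carbon becomes DIC, the incubation contributes 3f(S₀ − Sₜ). Cells that withstand the mercury may then respire a fraction g of the remainder in transit, giving

E = 3f(S₀ − Sₜ) + 3gSₜ.

A direct fit assumes g = 0, which heavy dosing does not guarantee. Since Sₜ falls differently at the two temperatures, the extra term need not cancel in Q₁₀. It flattens a slope when it affects early vials and steepens it when it affects late ones.

Because f cannot exceed one, a properly stopped vial obeys

E ≤ 3(S₀ − Sₜ).

To apply this, freeze an unpoisoned portion of every subsample at once, starting at zero, and assay its labelled lactate. Remove and report vials that break the inequality beyond combined measurement uncertainty, then fit both rates and take their ratio. As f is normally below one, a small g can remain hidden.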